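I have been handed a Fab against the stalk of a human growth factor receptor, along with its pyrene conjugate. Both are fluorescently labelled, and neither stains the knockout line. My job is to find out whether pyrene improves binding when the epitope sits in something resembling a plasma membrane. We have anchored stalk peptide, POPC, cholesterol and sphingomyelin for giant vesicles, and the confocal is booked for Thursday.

What would a bright rim actually tell me? Pyrene could hold the Fab on the bilayer by itself. Cholesterol encourages such binding, probably because its small headgroup leaves hydrophobic sites exposed. The clean knockout cells don't rule this out, since they have a glycocalyx and my vesicles won't. I need a substitute coat before I add peptide.

My starting recipe will be 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% DSPE-PEG2000 by moles. That figure rests on a single Fab, so I'll make peptide-free batches spanning 0–5% PEG-lipid, holding the other lipids at 2:2:1. After 15 minutes with 250 nM protein, I'll divide equatorial rim intensity by background for at least 20 vesicles per condition. I want the lowest PEG level at which the conjugate reads like the parent.

Then I'll electroform that mixture with one stalk peptide per 250 lipids, alongside alanine-mutant and empty versions, and test both proteins. I can credit pyrene with better targeting only if the extra signal requires the intact stalk and the specificity agrees with receptor-positive and knockout cells.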